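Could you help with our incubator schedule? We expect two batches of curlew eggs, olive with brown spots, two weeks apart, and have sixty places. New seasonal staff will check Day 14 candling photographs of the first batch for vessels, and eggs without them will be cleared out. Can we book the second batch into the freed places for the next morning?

Those vacancies would rest on someone failing to spot a slender feature behind a pigmented wall. An obstructed view yields the same blank as a real absence, so some of your free places could come from discarding live curlews. In crested ibis, a vessel requirement errs toward death, probably because spots and imperfect photographs hide the detail. I'd suspect the same here.

Have staff photograph the blunt end and judge the air-cell boundary, which has better support in ibis: crisp points to life, and blurred to death or infertility, regardless of whether vessels show. It sharpens over Days 7–12 in that species, but you'll need pictures of curlew eggs that hatched to confirm that it is dependable by Day 14. Until then, borrow space for the overlap. Allow a day for an experienced candler to re-examine eggs with blurred boundaries, and book only the places that this second examination frees.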